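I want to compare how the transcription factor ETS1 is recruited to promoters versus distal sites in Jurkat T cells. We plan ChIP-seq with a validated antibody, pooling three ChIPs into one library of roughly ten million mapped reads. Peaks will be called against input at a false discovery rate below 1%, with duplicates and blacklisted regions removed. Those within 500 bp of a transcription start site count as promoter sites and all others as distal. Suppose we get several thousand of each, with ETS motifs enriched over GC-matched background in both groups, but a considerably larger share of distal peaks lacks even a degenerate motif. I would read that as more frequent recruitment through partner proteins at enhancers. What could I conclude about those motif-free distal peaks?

Your reading requires that the motif-free peaks reflect ETS1 occupancy, that they lie at enhancers, and that a partner holds ETS1 there.

Sampling noise is unlikely to explain them. Among, say, ten thousand peaks, a calibrated 1% false discovery rate allows about a hundred false calls, too few for a large excess. However, that rate concerns enrichment over input, which never undergoes immunoprecipitation. Open, active chromatin can be recovered nonspecifically even with a validated antibody, and blacklists remove only some of it. Motif enrichment shows that each group contains real sites, but it comes from the peaks with motifs and cannot vouch for those without.

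Would such background affect both groups equally? It need not, and even equal contamination could look unequal. A degenerate ETS motif occurs readily by chance, and GC-rich promoters can offer more matches to sequences such as CCGGAA. A nonspecific promoter peak may therefore pass as direct binding while its distal counterpart is scored as tethered. Your GC-matched enrichment test does not correct those raw shares. If distal peaks are also weaker, they may contain more artefacts, and one pooled library cannot show which ones reproduce.

Even true ETS1 signal could come from crosslinking to a bound promoter that loops to the distal site. Nor does lying over 500 bp from a start site make a region an enhancer.

You could therefore conclude that these are distal ChIP-enriched regions without a recognizable ETS motif, but not that partner recruitment is more frequent at enhancers. Before pursuing that idea, repeat the ChIP in replicate with and without ETS1 depletion, then compare only the ETS1-dependent peaks, matched for strength, width and base composition. An excess that survives would support indirect association, with partner recruitment as one candidate mechanism.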